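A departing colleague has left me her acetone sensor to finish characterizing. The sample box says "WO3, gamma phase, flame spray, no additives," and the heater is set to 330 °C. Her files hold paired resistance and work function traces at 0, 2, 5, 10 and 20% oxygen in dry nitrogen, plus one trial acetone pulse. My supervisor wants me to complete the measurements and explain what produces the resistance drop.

What catches my eye is the label: undoped, flame-made and gamma phase. At sensing temperature, that material can give a non-monotonic relation between R and φ as oxygen rises, however dry the gas. Her five levels therefore may not amount to a band-bending calibration. One suggestion is that oxygen sticks as molecules and changes the surface dipole with little effect on conduction. Support for this is sparse, so I will test the film before deciding.

I'll mount SnO2 first, since a classical response from it would make an instrument fault less likely. Then I'll repeat her oxygen steps upward and downward, drawing separate graphs of R and φ against concentration. I need two reversible increases and a straight plot of ln R versus φ. If I get them, the reference is usable. If not, it goes into the report with no line, because picking a tidy subset could push the inferred affinity change either way. Borrowing a line from another phase or composition won't do, as each needs its own test.

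One acetone pulse is too little. I'll collect 0.2, 0.5, 1, 3, 10 and 30 ppm in dry air, keeping oxygen constant, and fit those alone to ln(R/R_air) = Δφ/(mkT). Here kT is 52 meV, so a tenfold resistance drop corresponds to 120m meV. I may well get a good line despite a failed oxygen test, and then I'll base my account of transduction on its slope.

If m is close to one, I can write "consistent with depletion control." I can't write "constant affinity," since a proportional dipole change also leaves a straight line. A much smaller m would suggest something beyond band bending, but I'd need the noise floor and spectroscopy before naming subsurface states or affinity.

Finally, Δχ = Δφ − m_ref·kT·ln(R/R_air) earns a single value only with an independently validated slope and an unchanged bulk. Otherwise, my supervisor gets a range over plausible slopes.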